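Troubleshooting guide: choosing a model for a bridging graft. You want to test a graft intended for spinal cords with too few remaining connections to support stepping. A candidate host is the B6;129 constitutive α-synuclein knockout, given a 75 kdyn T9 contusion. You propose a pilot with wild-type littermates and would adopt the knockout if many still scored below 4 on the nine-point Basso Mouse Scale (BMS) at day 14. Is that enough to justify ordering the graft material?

Problem: A low score does not show that these mice lack the connections needed to step. With this contusion, the knockouts fall about two points behind controls even though more axons survive just above the lesion centre. You could end up testing a bridge in animals whose existing circuits can already produce steps.

Action: Extend the pilot before buying anything.

1. Rate knockouts and littermates blind, without drug, on days 7 and 14. Littermates matter because separately bred stocks can differ at many other genes. If the genotypes match, use ordinary BMS, and do not prefer the knockout as a more impaired host.
2. If the knockouts lag, inject both genotypes after scoring on each of those days with SKF-81297, a dopamine D1/D5 receptor agonist, at 1 mg/kg intraperitoneally.
3. Rate them blind again at 15 minutes. Record for every mouse whether it steps on its soles, which corresponds to a BMS of at least 4.
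4. Time their movement with and without drug, so that general stimulation is not mistaken for better stepping.
5. Collect the cords and count axons on coded sections at matched levels.

Interpretation: In this line, the drug briefly raises knockouts to around control level on day 7. Its effect on day 14 is only about one point, but that carries non-steppers into stepping and therefore across your selection threshold. It leaves control scores and movement time unchanged. If no mice respond, verify the dose and lesion, since a failed response does not prove that connections are missing.

Why the capacity goes unused is still an open question, and a response is no proof of low dopamine. You can choose your host without resolving that. Keep drug-free scores as the record of recovery, and if the non-steppers step after injection, choose another model for the graft.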